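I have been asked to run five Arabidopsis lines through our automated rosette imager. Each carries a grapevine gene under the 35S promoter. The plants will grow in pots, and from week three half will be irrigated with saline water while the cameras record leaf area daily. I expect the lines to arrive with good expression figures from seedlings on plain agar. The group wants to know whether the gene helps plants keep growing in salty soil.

The cameras will tell me about growth, but those seedling figures cannot tell me whether the transcript is present in a salted rosette. Willow SmAP2-17 under 35S loses much of its RNA in Col-0 on 100 mM NaCl, and that probably obscures its protection. My gene and growing system are different, so I need to check.

I will add pots for destructive sampling, giving three biological replicates for every line and wild type under each watering regime. They must get the same irrigation as the imaged plants, and I will harvest them during the period used to compare growth.

For qRT-PCR I need references that salt does not shift. Subtracting their mean Ct from the transgene Ct gives ΔCt, and 2^−(salted ΔCt − control ΔCt) gives the fraction retained. That number will go beside each growth curve.

Lines that stay near one can be read normally. If all fall by more than replicate scatter, curves resembling wild type will leave the gene's value unresolved. I am booking the extra pots before the run starts.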